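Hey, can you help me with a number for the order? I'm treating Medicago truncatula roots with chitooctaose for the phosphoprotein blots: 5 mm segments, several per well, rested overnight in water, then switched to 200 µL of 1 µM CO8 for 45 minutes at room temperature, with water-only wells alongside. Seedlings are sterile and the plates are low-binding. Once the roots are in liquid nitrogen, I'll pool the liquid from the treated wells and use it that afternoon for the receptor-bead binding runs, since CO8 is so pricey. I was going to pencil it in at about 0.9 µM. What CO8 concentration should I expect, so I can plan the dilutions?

Each well starts with 200 pmol of CO8, so 0.9 µM assumes that only 20 pmol disappears. Low-binding plates should keep losses to plastic small, and sterile seedlings rule out much microbial consumption. Receptors are too scarce to remove much, while a few microliters of carried-over water would dilute it only slightly. On those grounds alone, the estimate looks reasonable.

But the roots themselves make chitinases, and CO8 is a good substrate. Medicago roots have secreted and wall-associated enzymes that hydrolyze chitin oligomers, and cutting followed by an overnight rest may induce more. Changing the water removes what has already leaked out, but leaves the enzymes in the tissue and does not stop secretion. Several segments in 200 µL is a lot of exposed surface for so little substrate.

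How much activity would matter? Cleaving just 2 to 3 pmol per minute would remove about half within 45 minutes, which seems easily within reach. A single internal cut destroys an octamer, and the shorter fragments will not bind equivalently, although some may compete. Released enzyme would also keep working in the pooled liquid until the afternoon. Good phosphorylation blots would not reassure me, since signaling starts within minutes and needs little ligand.

I therefore expect well below 0.9 µM intact CO8, quite possibly under 0.1 µM by the time it reaches the beads. I am fairly confident of substantial loss, but cannot give a number reliable enough for dilutions. For the order, I would count the recovered liquid as zero and buy enough fresh CO8 for all the binding runs. At roughly 1.6 kDa, 10 mL of a 1 µM solution takes only about 16 µg, so reuse would save very little material.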